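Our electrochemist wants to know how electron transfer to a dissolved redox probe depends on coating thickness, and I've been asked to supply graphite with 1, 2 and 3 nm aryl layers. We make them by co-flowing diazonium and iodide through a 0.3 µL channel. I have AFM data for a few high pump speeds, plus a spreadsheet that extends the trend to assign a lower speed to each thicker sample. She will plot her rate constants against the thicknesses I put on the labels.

Her plot could be badly wrong if I trust that spreadsheet. At low flow, iodine seems to accumulate enough to mop up the radicals, so my "3 nm" sample might be a monolayer. I'll locate the thickness maximum with equal-duration runs at 15, 45 and 135 µL/min per inlet. These surround 0.2 seconds of residence (volume over combined flow), which is only a tentative guide. Then I'll make the series at the best setting, varying duration from under a minute to a few hours, and label each piece with its measured AFM height.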